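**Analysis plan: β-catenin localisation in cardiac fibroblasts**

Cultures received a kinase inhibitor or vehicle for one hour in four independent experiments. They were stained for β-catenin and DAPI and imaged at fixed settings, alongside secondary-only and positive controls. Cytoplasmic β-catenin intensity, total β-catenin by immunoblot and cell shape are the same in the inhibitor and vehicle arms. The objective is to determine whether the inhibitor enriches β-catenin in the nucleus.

Nuclear fluorescence reflects both how much β-catenin a cell holds and where that protein sits. When a treatment increases it throughout the cell, as prolonged TGFβ can in fibroblasts, nuclei may brighten without Wnt activation, and a per-cell nuclear:cytoplasmic ratio is needed. In these cultures, cytoplasmic and total levels match between arms. There is no general increase to cancel, so nuclear intensity will be the primary outcome.

We will segment nuclei on DAPI, measure their mean β-catenin intensity and subtract the nuclear background of secondary-only cells. Each experiment will supply one median per arm. We will report the mean of the four paired differences with its confidence interval, using the positive control to verify that the stain responds.

An increase will be interpreted as nuclear enrichment. Laboratories have reached differing conclusions about how well β-catenin staining tracks transcription, so any further claim of canonical activation will be checked against AXIN2 expression in cultures kept in the same serum.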